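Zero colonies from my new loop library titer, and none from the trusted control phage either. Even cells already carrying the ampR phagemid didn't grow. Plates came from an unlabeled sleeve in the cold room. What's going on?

The plates are the likely culprit, since even cells that already carry the phagemid failed, and those need no infection to grow.

1. Most likely, the sleeve contains another antibiotic, such as kanamycin or chloramphenicol. Pour fresh LB or 2xYT agar with 100 µg/mL carbenicillin or ampicillin and 2% glucose.
2. The batch may have been made incorrectly, for example with far too much antibiotic. Fresh plates fix that too.
3. Less likely, something shared killed the cells, such as a hot spreader or an overheating incubator. Use disposable spreaders and check the temperature.

To tell these apart overnight, streak the ampR cells on a suspect plate, a fresh ampicillin plate and antibiotic-free agar. Growth on all but the suspect plate confirms the sleeve. Growth only without antibiotic points to the ampicillin stock or a lost phagemid, while no growth anywhere means checking handling and restarting from frozen cells.

You can repeat the titer on the fresh plates the same day, using new dilutions and F-positive cells at an OD600 of about 0.5. Infect for 30 minutes at 37°C and include the control phage and uninfected cells. Spotting 10 µL per dilution fits a whole series on one plate. Nothing so far counts against your library.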